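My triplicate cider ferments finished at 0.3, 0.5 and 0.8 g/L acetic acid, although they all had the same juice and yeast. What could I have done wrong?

My best bet is uneven air exposure. I'd check these in order:

1. Leaky seals or excess headspace let acetic acid bacteria grow, especially after fermentation slows. Leak-test the 0.8 vessel and look for a surface film. Next time, keep airlocks filled and sample promptly.
2. Lactic bacteria or wild yeast may have grown unevenly. Compare sediments under a microscope, and use pasteurised juice and sanitised vessels.
3. Uneven pitching or temperature may have stressed the yeast, especially if the highest ferment lagged. Pitch from one well-mixed starter and keep the vessels together.

Before repeating, remeasure all three alongside a standard to exclude assay error. If nothing stands out, rerun with sterile-filtered juice in autoclaved vessels, where tight replicates would point to contamination the first time.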